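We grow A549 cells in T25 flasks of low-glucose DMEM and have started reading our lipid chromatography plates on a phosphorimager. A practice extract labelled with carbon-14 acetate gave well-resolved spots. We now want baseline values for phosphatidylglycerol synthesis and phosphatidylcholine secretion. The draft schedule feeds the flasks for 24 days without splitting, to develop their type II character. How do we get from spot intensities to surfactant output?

A spot's intensity reflects label accumulated during incubation, so it is roughly biomass multiplied by output per unit biomass. After calibration against radioactive standards, it follows that:

Synthesis = total cellular counts in that lipid ÷ cell protein.

Secretion = lipid counts per mL of medium × medium volume ÷ cell protein.

Division removes biomass, but output itself depends on culture age. Secretion peaks around day 7, while phosphatidylglycerol synthesis dwindles to almost nothing by day 25. Your schedule would therefore measure failing cells, however mature their arrested growth and stored lipid look. Using percentages of each lane can hide this, because a share can rise while the total falls.

The schedule must therefore be short. Seed 75,000 cells per flask with 10% serum, feeding every two to four days. On day 5, change to serum-free medium with 0.5 µCi/mL labelled acetate, and harvest on day 7. For phosphatidylglycerol, consider labelling from day 2 to day 4.

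Dying cells also contribute lipid to the medium, so stain an unlabelled flask with annexin V and propidium iodide. The exact peak is uncertain, and comparing days 4, 7 and 10 will check yours.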